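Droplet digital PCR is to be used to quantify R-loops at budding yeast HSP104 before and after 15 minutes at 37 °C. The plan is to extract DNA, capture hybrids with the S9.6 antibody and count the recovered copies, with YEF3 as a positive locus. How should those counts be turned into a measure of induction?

Droplets count only what was captured, and S9.6 capture yields no induced HSP104 signal even when YEF3 works. The capture must therefore change. Crosslinking cells and immunoprecipitating tagged RNase H1 (R-ChIP) gives a rise, which probably reflects hybrids.

Recovery comprises bead background, hybrid-bound enzyme and any nonspecifically crosslinked enzyme. Empty vector estimates only the first, while a tagged hybrid-binding-deficient enzyme also covers the third. For each strain, calculate D = heated percent input − unheated percent input. Count R-ChIP material, and infer induced hybrids only where D for the normal enzyme exceeds D for both controls.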